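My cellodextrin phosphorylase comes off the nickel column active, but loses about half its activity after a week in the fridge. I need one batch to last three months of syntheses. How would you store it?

I'd freeze single-use aliquots at −80 °C, which should comfortably cover three months.

- Remove the imidazole on purification day by desalting into 20 to 50 mM HEPES or MOPS, pH 7.5, with 150 mM NaCl and 10% glycerol. Add 1 mM DTT or TCEP against oxidation. Avoid phosphate, which pushes against synthesis.
- Aim for 2 to 5 mg/mL, spin out aggregates and snap-freeze 50 to 100 µL portions in liquid nitrogen.
- Thaw quickly, keep on ice and don't refreeze.

Assay one aliquot before freezing and another the next day, then check monthly and dose syntheses by activity. If freezing hurts it, or you have no −80 °C freezer, use 50% glycerol at −20 °C. Keep glycerol carryover low and constant, since it can act as a weak acceptor.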